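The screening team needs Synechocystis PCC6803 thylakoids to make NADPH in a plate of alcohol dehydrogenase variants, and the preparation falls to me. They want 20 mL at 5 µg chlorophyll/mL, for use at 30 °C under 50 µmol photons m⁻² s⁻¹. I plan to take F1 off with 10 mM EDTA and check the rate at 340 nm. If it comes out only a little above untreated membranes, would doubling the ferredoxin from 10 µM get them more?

Doubling ferredoxin would backfire, since it inhibits at 20 µM. What these membranes will lack is their phycobilisomes. Isolation thins out those light-harvesting complexes, and stripping leaves scarcely a trace. At this illumination I can expect about a third extra from EDTA by itself, followed by a rough doubling when I put the complexes back. That is about as fast as unstripped, reconstituted membranes uncoupled with FCCP.

The order comes to 100 µg chlorophyll. Once I have done the cold hour in 10 mM EDTA, the sonication and both MgCl₂ washes, I will make it up to 20 mL with purified phycobilisomes. Each milliliter needs 18 µg phycocyanin and 9 µg allophycocyanin, so the totals are 360 µg and 180 µg. A double helping would only waste stock.

Binding takes 20 minutes under foil at room temperature. Then I will pellet, pour off whatever hasn't bound, and resuspend for the rate check.

Ferredoxin stays at 10 µM, and the team gets membranes with their antennae restored, wrapped and held at 4 °C until plating.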